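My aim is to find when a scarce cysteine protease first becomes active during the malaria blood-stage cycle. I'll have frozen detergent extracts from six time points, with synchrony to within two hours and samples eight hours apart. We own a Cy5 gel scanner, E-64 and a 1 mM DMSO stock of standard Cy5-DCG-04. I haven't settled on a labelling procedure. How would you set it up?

Blurring between stages is what usually troubles a time course, but your synchrony is much tighter than your sampling interval.

Before choosing conditions, consider that your reagent comes in a form intended for delivery into live cells, while your samples are already lysed. Delivery groups are supposed to come off after entry. Where they stay on, a reagent can be less selective, and a rare target gets lost among commoner proteins.

For this probe, the delivery group is an ethyl ester that extracts may cleave poorly. Most bands can then be nonspecific, probably because the carboxylate that helps orient the probe is still capped. A bystander that accumulates as parasites grow could pass for your enzyme switching on, or could hide its first appearance and make you date the onset too late. Extra probe may only worsen this.

I would therefore begin by making the free acid. On the day, combine 2 µl of stock, 16 µl water and 2 µl of 100 mM NaOH. Allow exactly one hour in this 10 mM NaOH, 10% DMSO mixture. Meanwhile, bring equal amounts of each extract into 50 mM sodium acetate, pH 5.5, with 2 mM DTT, and give a duplicate of each 10 µM E-64 for 30 minutes. Add 0.5 µl probe per 50 µl, label for an hour in darkness, and heat in reducing sample buffer. Support for the acid is qualitative, so check it against the ester at one time point, and score onset from competed bands alone.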